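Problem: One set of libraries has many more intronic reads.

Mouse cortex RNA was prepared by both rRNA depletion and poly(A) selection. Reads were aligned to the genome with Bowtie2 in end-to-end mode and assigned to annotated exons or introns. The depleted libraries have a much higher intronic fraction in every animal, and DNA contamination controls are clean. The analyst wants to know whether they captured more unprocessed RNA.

Compare intronic fractions as planned, dividing intronic reads by all gene-assigned reads within each library and pairing by animal. The higher value is the expected result of retaining pre-mRNA.

Depleted libraries do need screening for flank similarity and copy number when STAR or HISAT2 is used, because those aligners can invent introns between nearby repeats. Bowtie2 makes no spliced alignments, so there are no such junctions to remove. Report greater capture of unprocessed RNA, noting that missed exon-spanning reads raise the absolute intronic fractions in both preparations.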